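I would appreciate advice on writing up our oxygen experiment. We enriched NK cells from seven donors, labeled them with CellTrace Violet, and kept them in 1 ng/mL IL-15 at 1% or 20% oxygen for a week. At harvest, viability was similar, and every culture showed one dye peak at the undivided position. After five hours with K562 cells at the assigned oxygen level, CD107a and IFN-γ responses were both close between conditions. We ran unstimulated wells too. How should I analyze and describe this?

You can analyze these as ordinary paired data and report the similarity you see.

A day 7 comparison can conceal suppression when the normoxic cells have proliferated, as they do in whole PBMC cultures. Their cytokine output drops with division, bringing the control down to or below the hypoxic arm. Your dye profiles rule that out. Neither arm divided, so you are already comparing cells of the same generation and need no adjustment or repeat harvest on that account.

First, subtract each culture's unstimulated percentage from its stimulated percentage. Next, calculate the 1% to 20% ratio for each donor and marker. Then take the mean of the log ratios with its 95% confidence interval, and convert these back to ratios. Show the paired responses alongside them.

If the intervals are narrow and include 1, write that hypoxia had little effect on K562-induced degranulation or IFN-γ in enriched NK cells on day 7. If they are wide, state how large a reduction remains possible. Keep the claim to those two responses, since you did not measure target death.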